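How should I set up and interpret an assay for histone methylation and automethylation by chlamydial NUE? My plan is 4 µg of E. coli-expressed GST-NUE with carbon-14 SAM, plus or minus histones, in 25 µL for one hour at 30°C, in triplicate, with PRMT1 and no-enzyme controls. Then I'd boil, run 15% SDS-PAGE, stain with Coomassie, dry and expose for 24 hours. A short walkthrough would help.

If I imagine reaching a wrong answer with PRMT1 working and the no-enzyme lane blank, my first suspect is the labelled fusion band, since neither control says whether the methyl groups sit on NUE or GST. For automethylation to be wrong, essentially all of that label would have to be on the tag. GST is a compact protein routinely used as a negative substrate for methyltransferases, while self-methylation is common among SET enzymes, so I think that is unlikely. Adding free GST to one NUE reaction is an easy check.

I could also get a false negative if NUE is much slower than PRMT1. Four micrograms of a roughly 50 kDa fusion is about 80 pmol, and typical carbon-14 SAM gives roughly 120 dpm per pmol. Even 10% labelling would yield about 1,000 dpm, readily seen overnight on a phosphor screen. Only weak activity would need a longer exposure.

I would therefore run it as planned. In each 25 µL, I'd combine 4 µg of GST-NUE with or without about 2 to 5 µg of core histones in 50 mM Tris at pH 8 to 8.5, low salt and 1 mM DTT, starting the reaction with roughly 20 to 40 µM freshly thawed labelled SAM. After the hour at 30°C, I'd boil in sample buffer, run the gel without losing H4 off the bottom, stain, destain, photograph, dry and expose, then align the image with the Coomassie pattern.

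PRMT1 should label H4, and the no-enzyme lane should be blank. NUE-dependent bands at roughly 11 to 17 kDa indicate histone methylation, with individual histones needed to assign closely spaced bands. A labelled band at the fusion's position, present without histones, can reasonably be read as automethylation.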